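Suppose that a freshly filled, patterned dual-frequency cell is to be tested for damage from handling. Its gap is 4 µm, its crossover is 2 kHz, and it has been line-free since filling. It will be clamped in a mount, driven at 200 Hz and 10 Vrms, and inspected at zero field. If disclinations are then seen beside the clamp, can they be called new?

Lines seen after an aligning field has been removed often call for caution, because a trapped structure can be concealed by the field and then recover. In a cell that starts with a disclination grid, low-frequency drive may leave enough behind for patches to return, and these could be mistaken for fresh defects.

That requires an earlier network, and this cell has never held one. There is nothing to survive the drive, so the lines can be called new, although attributing them to the clamp takes an unclamped control given the same voltage.

Proceed with the ordinary 200 Hz drive, without a preliminary sweep. Switch off, let the texture relax, and compare the same areas with images taken before mounting.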